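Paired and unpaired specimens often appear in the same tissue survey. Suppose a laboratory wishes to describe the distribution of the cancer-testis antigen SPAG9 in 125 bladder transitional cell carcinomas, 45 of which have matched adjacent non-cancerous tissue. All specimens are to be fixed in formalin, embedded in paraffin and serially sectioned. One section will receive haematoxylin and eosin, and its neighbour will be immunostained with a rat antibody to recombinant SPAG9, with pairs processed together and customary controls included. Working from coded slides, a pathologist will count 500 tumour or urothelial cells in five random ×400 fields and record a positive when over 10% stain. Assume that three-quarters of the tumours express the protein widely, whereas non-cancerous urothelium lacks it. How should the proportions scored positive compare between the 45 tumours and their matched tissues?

Immunohistochemistry deposits a visible product wherever antibody binds, and the neighbouring haematoxylin and eosin section identifies which cells are tumour or urothelium. With 500 cells counted, a specimen is positive when more than 50 stain. A tumour expressing SPAG9 widely will clear that threshold comfortably, while urothelium lacking it will not.

Could nonspecific sticking of the rat antibody or detection reagents create positives? To distort the comparison, it would have to look like cellular staining in over a tenth of the counted cells and also escape the customary controls. Sections given non-immune rat immunoglobulin or no primary antibody would reveal such general background, and staining of stroma or necrotic debris is not counted. Both members of each pair also share the same reagents and are read blind. Background is therefore very unlikely to create or conceal a contrast this large.

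About 75% of the paired tumours, roughly 34 of 45, should score positive, compared with none or almost none of the matched tissues. Sampling variation could move the tumour count by several cases either way. Nearly every discordant pair will have a positive tumour and negative urothelium, so McNemar's test for paired proportions will show a clear difference. The other 80 tumours contribute to the overall prevalence estimate, expected to be about 94 of 125.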